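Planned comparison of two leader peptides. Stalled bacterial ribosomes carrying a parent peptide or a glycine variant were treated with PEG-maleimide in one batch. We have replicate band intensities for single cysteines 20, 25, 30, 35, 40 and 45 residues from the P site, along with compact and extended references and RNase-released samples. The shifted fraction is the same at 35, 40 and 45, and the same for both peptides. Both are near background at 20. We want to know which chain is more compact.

A shifted band forms when a cysteine is accessible to the reagent, so its share of the signal reflects both tunnel protection and how well that construct labels once exposed. Raw comparisons can reverse a ranking when constructs have different exposed plateaus. Here the three outer positions establish one shared plateau. Dividing by it would change no comparison, so we will use the fractions directly.

We will subtract background, calculate shifted/(shifted + unshifted), and compare the peptides at 25 and 30, reporting differences with their uncertainty across replicates. Lower labelling there will be read as greater protection, and the chain that remains protected farther from the P site will be called more compact. If the profiles overlap, we will report no difference detectable at five-residue spacing.

The references will place each peptide on the range from extended to compact, and the released samples will show whether protected cysteines can react. Our conclusion will cover overall compaction, leaving secondary structure and stalling strength to other assays.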